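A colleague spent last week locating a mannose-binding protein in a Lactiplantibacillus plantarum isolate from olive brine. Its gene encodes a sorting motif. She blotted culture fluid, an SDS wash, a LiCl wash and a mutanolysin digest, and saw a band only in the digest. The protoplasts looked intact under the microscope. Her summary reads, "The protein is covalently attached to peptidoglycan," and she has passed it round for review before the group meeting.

The bench work is sound, but the summary claims too much. A protein with a sorting motif can give these same four lanes in cells that have no sortase. Some non-covalent contacts survive both washes, and dismantling the wall liberates whatever was stuck to it or caught inside. Her intact protoplasts argue against lysis without revealing the type of attachment.

For the meeting, she should write, "The protein is tightly wall-associated, consistent with sortase anchoring, but strong non-covalent binding remains possible."

Her priority is then to repeat the blot beside a sorting-motif mutant or a strain with every sortase deleted. She should load equal cell equivalents, check the antibody on a target deletion, and confirm that the washes remove a known non-covalent binder. If protein moves into the mutant's culture fluid or washes, she can report motif-dependent or sortase-dependent anchoring, even with a strong digest band remaining.

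Matching patterns would leave the question open. She would then test retention on purified walls boiled in SDS, or demonstrate the bond directly by finding the peptidoglycan-linked peptide with mass spectrometry.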